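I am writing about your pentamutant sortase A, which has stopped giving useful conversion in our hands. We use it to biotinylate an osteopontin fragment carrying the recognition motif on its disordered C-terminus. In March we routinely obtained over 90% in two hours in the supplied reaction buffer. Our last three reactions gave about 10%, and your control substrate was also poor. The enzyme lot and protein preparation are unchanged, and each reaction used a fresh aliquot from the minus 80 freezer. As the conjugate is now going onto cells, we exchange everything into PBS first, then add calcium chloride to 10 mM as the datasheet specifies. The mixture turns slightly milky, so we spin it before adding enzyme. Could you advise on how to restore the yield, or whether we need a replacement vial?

The switch to PBS is almost certainly the cause, and you are unlikely to need a new vial. The milkiness is calcium phosphate, which takes the calcium that pentamutant sortase requires out of solution. Osteopontin binds calcium phosphate, so the spin may also be removing some of your substrate.

To restore the yield:

- Exchange the protein into the supplied reaction buffer, or 50 mM HEPES or Tris with 150 mM NaCl at pH 7.5. Make sure the enzyme and biotin peptide stocks are also free of phosphate.
- Add calcium chloride to 10 mM and use your March conditions. The mixture should stay clear.
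- Exchange into PBS after the reaction, ideally by size exclusion if it resolves your fragment from the enzyme. Remove the sortase, free peptide and calcium before the conjugate goes onto cells, then sterile filter it.

Please start with protein that has not been through the precipitation step, and avoid adding extra calcium to PBS, which produces more precipitate and lowers the pH.

Before committing more osteopontin, run the control substrate for two hours in the supplied buffer with a fresh enzyme aliquot. If that is also poor, send us the result and lot number so we can look into a replacement. If the reaction must be done in PBS, use the calcium-independent heptamutant and omit the calcium.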